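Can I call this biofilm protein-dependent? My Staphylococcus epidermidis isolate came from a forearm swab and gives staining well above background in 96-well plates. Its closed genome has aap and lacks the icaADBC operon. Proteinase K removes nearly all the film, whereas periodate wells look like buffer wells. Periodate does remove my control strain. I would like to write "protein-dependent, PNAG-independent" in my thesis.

Yes, go ahead. That pattern can mislead when a strain makes PNAG, because a film needing both PNAG and protein may survive periodate despite a good control. Your isolate lacks the operon required to make PNAG, so there is none for periodate to miss. Cite the genome alongside the protease result.

If you later type an ica-positive isolate, test it with the PNAG-cleaving enzyme dispersin B next to periodate. Labs differ on whether such resistance turns up at all, and that comparison would check it for your conditions.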